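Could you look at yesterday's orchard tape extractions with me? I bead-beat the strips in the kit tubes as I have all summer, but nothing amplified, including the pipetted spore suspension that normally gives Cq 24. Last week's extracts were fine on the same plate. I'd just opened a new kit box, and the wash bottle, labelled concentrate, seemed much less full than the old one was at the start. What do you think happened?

My bet is that the ethanol wasn't added to the new wash concentrate. That would explain the low level, and without ethanol the wash strips DNA off the column. Your failed spore control and the good older extracts point to the extraction rather than the tapes or PCR.

These are the possibilities, likeliest first:

1. The wash has no ethanol. Check the tick box on the lid and compare the level with the concentrate volume on the label. Add the specified ethanol, usually 96 to 100% and not denatured, scaled down for what you've used. For example, if 80% of the concentrate remains, add 80% of the stated amount. If its history is uncertain, make up a fresh bottle, and check any second wash too.

2. Another buffer was unprepared or swapped. See whether the binding buffer needs alcohol, and whether the lysis buffer has a precipitate that needs warming to dissolve.

3. The new lot is faulty. This is much less likely, but if correctly prepared reagents still fail, borrow another kit and contact the supplier.

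Before risking more tapes, extract the spore suspension and a blank using the corrected wash. A Cq near 24 means you can carry on. If it fails, spike some of that eluate into a reaction containing a good extract. A delayed Cq indicates inhibitor carryover, calling for an extra wash and dry spin, while an unchanged one means DNA is being lost.

Yesterday's DNA probably left in the wash flow-through, so eluting again is unlikely to help. If you still have the bead tubes, leftover lysate or spare tape halves, freeze them now and extract once the control works. Flag any salvaged lysates, as their yields won't be comparable with the rest of the summer, and record unrecoverable days as missing rather than zero.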